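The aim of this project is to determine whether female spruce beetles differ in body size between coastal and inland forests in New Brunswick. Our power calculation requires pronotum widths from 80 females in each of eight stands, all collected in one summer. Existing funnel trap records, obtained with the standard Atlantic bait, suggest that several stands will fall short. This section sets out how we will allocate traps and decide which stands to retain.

Trapping records reflect both how many beetles fly and how well the bait matches their pheromone. The frontalin-based Atlantic bait is a poor match for eastern populations, so excluding stands on those records could needlessly weaken the size comparison.

All stands will instead receive a blend based on eastern beetles' own production: MCOL, seudenol and spruce terpenes, leaving out frontalin. We anticipate roughly double the female catch or better. Because support for that expectation is limited, we will check it early in the flight against the Atlantic bait, using randomized blocks, equal terpenes and at least 15 m between traps.

Each stand's allocation will be 80 divided by its expected seasonal catch of females per trap, rounded up. We will begin with twice the historical female catch and revise as collections arrive. Males will probably make up about three quarters of the catch. Eastern larch beetles will be removed before measuring, since they would distort mean size. Only females caught with the new blend will enter the comparison, and a stand will be dropped only if its revised allocation is unworkable.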